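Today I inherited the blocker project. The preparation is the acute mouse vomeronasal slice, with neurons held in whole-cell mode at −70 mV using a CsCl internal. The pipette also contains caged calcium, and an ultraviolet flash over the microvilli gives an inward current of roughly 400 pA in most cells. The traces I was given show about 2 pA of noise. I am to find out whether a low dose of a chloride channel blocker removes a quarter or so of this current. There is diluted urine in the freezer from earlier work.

My first question is how many picoamperes the expected effect represents. Had I been asked to use that urine, I would be worried. At 1:100 it evokes only a few picoamperes at this voltage, and a quarter of that would be comparable to the noise. For a receptor-driven current, I would instead search the apical layer for cells responding to 10 nM E1050, the estradiol disulfate, and plan around 500 pA.

But this current comes from uncaged calcium, which opens the chloride channels without involving a receptor. A quarter of 400 pA is 100 pA, and most cells respond. I have ample signal, so I will keep the flash protocol and run a standard comparison within each cell.

1. I will let the cage load for a fixed time after break-in and keep the flash energy and position constant.
2. I will repeat flashes in vehicle to find the recovery interval and see whether cage depletion or rundown shrinks the response.
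3. From stable peaks I will calculate the coefficient of variation, CV. I will use enough flashes per condition, n, to bring CV × √(2/n) under about 0.07.
4. I will wash in the blocker at the same solvent concentration and repeat the flashes, watching access resistance throughout.
5. I will compute 1 − I(blocker)/I(vehicle) for each neuron, because absolute amplitudes will differ among cells.
6. I will wash out and look for recovery. Cells kept in vehicle for the same length of time will show how much decline occurs anyway.

I should also check whether the blocker absorbs ultraviolet light, since weaker uncaging would look like inhibition. Beyond that, the existing protocol suits the question, and the urine can stay in the freezer.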